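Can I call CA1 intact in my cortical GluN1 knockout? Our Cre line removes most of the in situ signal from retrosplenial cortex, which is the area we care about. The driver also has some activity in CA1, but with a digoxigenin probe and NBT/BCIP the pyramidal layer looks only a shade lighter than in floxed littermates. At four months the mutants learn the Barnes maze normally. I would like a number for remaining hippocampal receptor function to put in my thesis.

Most people would start by measuring staining density and quoting it as a percentage of control, with the maze as backup. That can miss loss of NMDA currents in roughly half the neurons. Cre deletes cell by cell, the precipitate is not proportional to mRNA, and stained cells in a packed layer probably hide blank ones. The remaining neurons may be enough to solve the maze.

The number you need comes from scoring individual cells.

1. Map Cre activity with a reporter and sample every relevant subfield and layer in several four-month-old mutants and floxed controls. Reporter counts alone can overstate loss, since labeling takes one recombination and knockout takes two.
2. Record spontaneous excitatory currents near −77 mV in magnesium-free solution containing 15 µM glycine and GABA receptor blockers.
3. Apply 20 µM NBQX. A cell is positive if slow events remain and then disappear in 50 µM D-AP5. It is negative if it had only fast events and NBQX removes them.
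4. Confirm that virtually every control cell is positive and that each negative cell had clear events beforehand. The twenty largest events over two minutes should rise and decay faster in negative cells.
5. Report negatives divided by cells tested, the number of mice, and an exact binomial interval, allowing for clustering within mice. For a margin d and expected fraction p, you need about 3.84p(1−p)/d² independent cells, or 43 for ±0.15 at p = 0.5.

Keep the individual scores, because an average current cannot separate complete loss in some cells from partial loss in all. The assay covers synaptic receptors only, and the evidence for "roughly half" is thin, so your fraction could be quite different.

If you cannot record, write that the slight mRNA reduction is consistent with mosaic deletion and that many CA1 neurons may lack functional receptors, which was not tested. Describe maze performance separately.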